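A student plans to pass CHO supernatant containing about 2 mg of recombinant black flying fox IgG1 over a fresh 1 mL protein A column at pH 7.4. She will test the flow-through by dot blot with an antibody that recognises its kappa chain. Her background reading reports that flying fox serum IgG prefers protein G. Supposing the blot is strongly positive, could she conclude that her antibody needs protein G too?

Overloading is the usual suspect, but 2 mg is well within the capacity of such a column.

The weakness is that her expectation comes from a population of molecules and is being applied to one member. Population behaviour can conceal exceptions, so it lends little support to an ambiguous test of any individual. Here the population is serum IgG, which may include several subclasses, and the member is IgG1. Cells can also secrete free light chain, which would pass through and darken her blot. Seeing apparent agreement with the literature, she could discard a column with her antibody still bound.

The conclusion is therefore unsafe. Recombinant black flying fox IgG1 can be purified on both protein A and protein G. Its departure from serum may reflect subclass composition, but this is unproven.

She should judge the resin by her own construct. She should elute at pH 3.0, neutralise promptly, and run load, flow-through and eluate on a reducing gel, following the heavy chain near 50 kDa. Only substantial intact antibody left unbound would justify changing to protein G.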